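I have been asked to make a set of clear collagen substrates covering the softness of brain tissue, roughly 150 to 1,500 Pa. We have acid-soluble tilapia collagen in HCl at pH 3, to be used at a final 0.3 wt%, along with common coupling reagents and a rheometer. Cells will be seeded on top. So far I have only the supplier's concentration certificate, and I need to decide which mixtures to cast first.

When this collagen is gelled directly from acid with EDC and NHS, its stiffness comes from chemical crosslinks, and it follows the EDC dose predictably only when NHS is kept low. My habitual NHS:EDC molar ratio of 0.5 would make the response irregular, while dropping NHS would leave me around 500 Pa at best. I will therefore fix the ratio at 0.1.

A doubling series from a few millimolar would waste dishes, since even 10 mM EDC gives no stable gel. I will cast 22, 50 and 100 mM, with 2.2, 5 and 10 mM NHS, expecting roughly 150, 800 and 1,500 Pa. Higher doses should merely level off, without softening the gel.

I must leave out neutralizing buffer, which encourages cloudy fibrils. I will mix on ice at constant NaCl, pour promptly, leave the dishes overnight at 25 °C, and give them six 40-minute PBS washes.

These figures rest on one laboratory's collagen, so I will measure my own storage moduli at 37 °C after 24 hours and interpolate between neighbors.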